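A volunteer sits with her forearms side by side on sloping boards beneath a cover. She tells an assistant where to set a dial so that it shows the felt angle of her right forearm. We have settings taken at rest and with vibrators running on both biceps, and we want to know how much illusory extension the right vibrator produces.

Let R and L be the spindle signals added by vibration. Suppose the brain partly compares aligned arms, so that illusion = aR + b(R − L). Vibrating only the right gives (a + b)R, whereas equal vibration gives aR. The missing bR is about 2–3°, roughly a fifth, so pointing to one arm does not isolate it. Turning the left forearm 90° outward brings b near zero. Because this mechanism is inferred, check directly: measure with left vibration on and off in both postures, and compare the off-minus-on differences.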